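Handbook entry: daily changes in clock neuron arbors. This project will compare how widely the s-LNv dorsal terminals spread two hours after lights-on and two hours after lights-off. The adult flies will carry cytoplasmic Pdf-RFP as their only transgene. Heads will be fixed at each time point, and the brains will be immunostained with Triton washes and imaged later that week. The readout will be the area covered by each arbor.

Standard fixation and staining can leave many thin s-LNv filopodia invisible, so counting those calls for a membrane reporter in fresh, unfixed brains. This project measures overall spread with Pdf-RFP, whose daily change remains detectable after staining.

1. Keep the stock as it is, since remodelling is blunted or undetectable in fixed Pdf-GAL4, CD8::GFP brains.
2. Fix heads in 4% paraformaldehyde, pH 7.5, for 50 minutes at room temperature, agitating gently, to preserve gross shape.
3. Use one mounting medium, because the choice affects measurements.
4. Measure spread in the fixed, stained brains as planned.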